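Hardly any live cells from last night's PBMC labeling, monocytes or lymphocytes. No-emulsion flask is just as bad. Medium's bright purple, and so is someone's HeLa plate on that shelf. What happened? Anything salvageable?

The incubator most likely lost its CO2. Without it, bicarbonate medium turns alkaline and phenol red goes purple, and a night at that pH can kill PBMC. The dead control and purple HeLa plate point away from your emulsion.

Check for an empty cylinder first, then a closed valve or disconnected line, then a door left ajar. If those are fine, measure CO2 independently, since a faulty sensor can still display 5%. A dish of the purple medium returning to red within an hour or two in a working incubator supports the diagnosis. Move everything to that incubator now and tell the other users. The HeLa may well recover in fresh medium if still attached.

I would write off the PBMC for labeling measurements, because the survivors are stressed and unrepresentative. If the sample is irreplaceable, spin at 300 g for 10 minutes, resuspend in fresh, equilibrated medium, rest for a few hours and recount. Dead cell removal might leave enough for a qualitative look.

Repeat with fresh cells or a frozen vial at the same emulsion dose, once the incubator holds 5% CO2 and a dish of medium stays red overnight. Adding 10 to 25 mM HEPES helps with brief interruptions, but an automatic cylinder changeover is better overnight protection.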